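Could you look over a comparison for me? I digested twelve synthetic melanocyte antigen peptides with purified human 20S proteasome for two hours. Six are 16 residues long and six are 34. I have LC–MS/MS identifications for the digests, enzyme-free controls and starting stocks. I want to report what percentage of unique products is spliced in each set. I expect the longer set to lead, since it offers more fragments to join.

Report separate spliced fractions for products containing a substrate's first or last residue, in either splice partner, and for internal products. As rough guides, expect half and one in eight, respectively. Extra length adds interior but no ends, so your 34-residue set will probably score lower overall despite offering more pairings.

Before counting, remove products seen in controls. Also search the stocks for faulty precursors, especially deletions, and exclude products sharing their junctions. Once digested, these impurities mimic splicing, which enzyme-free controls can miss. Confirm key products with independently synthesized substrate.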